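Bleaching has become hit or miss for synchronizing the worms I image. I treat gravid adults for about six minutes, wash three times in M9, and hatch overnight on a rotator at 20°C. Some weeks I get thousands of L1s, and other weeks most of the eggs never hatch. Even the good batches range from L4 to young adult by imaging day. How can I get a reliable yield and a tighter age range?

The failed hatches are most likely overbleaching, since bleach strength and worm load vary while your six minutes stays fixed. The age spread probably comes from crowding or uneven feeding afterward.

- Mix fresh solution each time, about 1% sodium hypochlorite and 0.5 M NaOH final. Store the stock cool and dark, and replace it every month or two.
- Use a similar-sized pellet of well-fed, young gravid adults. Shake regularly, check under the dissecting scope, and stop when most have broken open, often at four to five minutes.
- Dilute immediately with M9 and spin for 30 to 60 seconds at about 1,000 g. Bleaching continues until that first wash is done.
- Hatch at no more than about 5 to 10 eggs per µL, with plenty of air space.
- Plate L1s after a consistent 16 to 20 hours, since prolonged starvation makes recovery uneven. Use about 200 per 6 cm plate with ample food, at a steady 20°C.

To locate the problem, put some washed eggs straight onto a seeded plate. If those also fail, blame the bleach. If they hatch, suspect aeration or residual bleach in the tube.

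For tighter staging, pick mid-L4s by vulval shape. If you only need dozens, skip bleaching and let 20 adults lay for one to two hours.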